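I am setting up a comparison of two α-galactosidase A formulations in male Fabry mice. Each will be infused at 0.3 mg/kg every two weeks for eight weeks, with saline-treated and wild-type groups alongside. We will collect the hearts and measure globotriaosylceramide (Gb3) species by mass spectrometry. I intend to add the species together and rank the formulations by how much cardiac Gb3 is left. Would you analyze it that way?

Yes, I would. A summed value becomes misleading when it includes a large pool that treatment does not change. That happens in the kidneys of these mice, where hydroxylated Gb3 persists while the non-hydroxylated forms fall. You are measuring heart, which has no detectable hydroxylated Gb3 and clears almost completely at 1 mg/kg. There is no such pool to compress your comparison, and at your lower dose the heart total can reveal differences between preparations.

1. Quantify each Gb3 species against an internal standard, and normalize to the protein in the sample.
2. Add the species to obtain one total per heart.
3. Divide each total by the mean for saline-treated Fabry hearts, and multiply by 100.
4. Estimate the difference between formulations with a confidence interval, treating each mouse as one observation. Show the wild-type hearts as the normal baseline.

Keep your conclusion to the heart, since that is the organ you will have measured. Go ahead and rank the formulations on total cardiac Gb3, without dividing it into classes.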